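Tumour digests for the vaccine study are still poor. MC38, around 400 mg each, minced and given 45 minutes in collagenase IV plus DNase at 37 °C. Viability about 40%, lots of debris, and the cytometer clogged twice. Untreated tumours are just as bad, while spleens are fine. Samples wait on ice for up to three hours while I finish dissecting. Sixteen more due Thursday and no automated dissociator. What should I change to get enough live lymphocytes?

My best bet is necrotic tissue, made worse by the wait. Harvest at 200 to 300 mg if the study allows; otherwise, trim away soft centres consistently. Work in batches of four, keeping tumours intact in cold RPMI with 2% serum for under 30 minutes.

Overloading or overdigestion comes next. Mince 200 mg finely into 5 mL RPMI with 1 mg/mL collagenase IV and 0.1 mg/mL DNase, and shake for 30 minutes at 37 °C. Quench with cold buffer containing 2 mM EDTA, strain at 70 µm, and refilter before acquisition.

Before Thursday, split one tumour to compare immediate and delayed processing. Check viability within the CD45 gate, since that 40% may mostly reflect dead tumour cells. If debris persists, use a 40/80% Percoll gradient or CD45 beads throughout.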